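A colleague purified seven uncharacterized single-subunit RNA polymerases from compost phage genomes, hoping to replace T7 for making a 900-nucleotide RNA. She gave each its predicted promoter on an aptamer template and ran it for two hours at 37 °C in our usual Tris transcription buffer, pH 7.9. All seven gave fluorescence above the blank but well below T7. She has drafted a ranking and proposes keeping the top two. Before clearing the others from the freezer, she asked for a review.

Keep all seven, and repeat the screen with pH 6.5 included before ranking them. The present order reflects how well each enzyme tolerates T7's buffer. Even relatives of T7 can peak sharply near 6.5, so that buffer may understate their output about two- to sixfold. Going down only to 7.0 can miss most of the gain, and activity may fall again by 6.0.

1. Check that each promoter is a consensus of motifs upstream of several genes in its own genome. A fixed window before the capsid gene can cut it short.

2. Run every candidate and T7 at pH 6.5 and 7.5 at 37 °C. This step matters most. Add 6.0 and 8.0 if enzyme allows, and prioritize cooler reactions only if a phage's origin suggests them.

3. Replace Tris, which buffers poorly below 7, with 40 mM MES at 6.0–6.5 and HEPES at 7.0–8.0. Measure pH at reaction temperature with NTPs and magnesium present. Compare two buffers at one pH to expose buffer effects.

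4. Titrate weak but active enzymes from 6 to 9 in half-unit steps, extending the range if the best value lies at an edge. Then refine promoter, temperature and magnesium.

5. Dilute finished reactions into one neutral dye buffer, because pH also affects the aptamer. Score each candidate as its best blank-subtracted signal divided by T7's best.

6. Make the 900-nucleotide RNA with the leaders, measure purified mass and run a denaturing gel. Rank by total yield multiplied by the full-length fraction, since a bright reporter does not guarantee intact product. If double-stranded RNA matters, measure it too, including T7 at matched pH.

Evidence for acidic optima is thin, and their frequency is unknown. The repeat plate will show whether any of her enzymes prefers acid.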